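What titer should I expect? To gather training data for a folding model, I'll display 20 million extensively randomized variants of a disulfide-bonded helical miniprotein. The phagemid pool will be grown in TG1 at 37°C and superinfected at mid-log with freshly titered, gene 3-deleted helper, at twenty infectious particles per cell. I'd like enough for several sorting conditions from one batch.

Best answer: Too little helper is the usual worry, but twenty per cell covers that.

Less obviously, your cells are open to their neighbours' particles as well as to the helper. When a pool can exchange genes that way, its yield may reflect its most harmful members more than its average one.

Here, troublesome miniproteins might spread through TG1's F pili. The mechanism is unconfirmed and I can't predict your number, but it could be several logs below the unmutated protein's, leaving your model with sampling noise.

Titer a small batch of the real pool first. If it is low, purify the plasmids and electroporate them into an F-negative strain, such as DH5alpha, that already maintains the helper genome. Get 60 million transformants and grow overnight at 32°C under double selection, reserving TG1 for cloning, recovery and titering. By that route, expect 10^10 to 10^11 phagemid colony-forming units per mL.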